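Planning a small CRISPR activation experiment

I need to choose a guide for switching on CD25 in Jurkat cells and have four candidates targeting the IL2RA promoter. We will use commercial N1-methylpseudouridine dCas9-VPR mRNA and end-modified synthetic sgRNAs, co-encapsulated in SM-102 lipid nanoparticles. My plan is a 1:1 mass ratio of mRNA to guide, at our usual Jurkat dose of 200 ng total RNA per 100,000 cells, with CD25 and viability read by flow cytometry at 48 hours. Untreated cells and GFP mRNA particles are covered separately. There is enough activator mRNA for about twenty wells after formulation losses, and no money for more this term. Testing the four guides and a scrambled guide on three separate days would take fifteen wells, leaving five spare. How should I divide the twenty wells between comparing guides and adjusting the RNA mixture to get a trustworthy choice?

Equal masses of these two RNAs are far from equal numbers of molecules. A dCas9-VPR message is roughly 6,000 nucleotides and an sgRNA about 100, so your mixture supplies around sixty guides per message. Each message makes many proteins, so that does not guarantee saturation, but it gives little reason to suspect a severe guide shortage.

The strongest argument for adjusting the ratio is that guides can decay while waiting for the protein to be translated. Your end modifications reduce that risk, and co-encapsulation means both components should reach the same cells. The modified mRNA should limit innate sensing, you already use this dose in Jurkat cells, and your GFP particles cover a general delivery failure. Forty-eight hours is also a reasonable time for CD25 to accumulate at the surface.

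It is possible that another ratio would give brighter staining, but your decision depends on the order of the guides. They share a length, chemistry and activator, so their differences should come mostly from sequence, position and promoter accessibility. I would expect a modest change in ratio to move their responses in the same direction, and I am fairly confident it would not turn a clear winner into a loser. If two are close enough to swap places, either will probably serve.

Five wells spread across other ratios would give you barely replicated results, probably for one guide, and would do little to secure that ranking. By contrast, testing every guide on three days shows whether the winner survives variation in the cells and their uptake. The scrambled guide already accounts for CD25 induced by the particles or activator alone.

Go ahead at 1:1 and 200 ng, with fifteen wells for the guide comparison and none for adjusting the mixture. Choose the guide that most consistently gives the largest CD25-positive fraction above that day's scrambled control with acceptable viability. The five spare wells are exactly enough to repeat one complete day if a run fails.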